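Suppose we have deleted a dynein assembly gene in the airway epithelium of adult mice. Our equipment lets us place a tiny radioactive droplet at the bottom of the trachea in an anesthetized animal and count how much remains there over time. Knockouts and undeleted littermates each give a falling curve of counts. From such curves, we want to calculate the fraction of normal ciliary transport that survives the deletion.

Start with what makes the counts fall. Cilia carry tracer toward the mouth, and so does expired air, even during quiet breathing. Write the clearance rate as R(c, b), where c is 1 if cilia work, b is 1 if the mouse breathes, and each is otherwise 0.

For a completely immotile mutant, live imaging gives R(0, 1)/R(1, 1). Expect that ratio to be around 0.8, although the ciliary fraction we want is zero.

Could we subtract R(0, 1) as background? That would require R(1, 1) = R(1, 0) + R(0, 1). But either mechanism alone supplies most of the normal rate, so their sum far exceeds it. Airflow has no fixed contribution to subtract.

We must therefore set b to zero physically. Cilia continue beating after death, which keeps R(1, 0) close to R(1, 1), while R(0, 0) is approximately zero. The procedure follows.

1. Stop airflow before adding tracer by giving a ketamine/xylazine overdose. Confirm death, leave the airways intact, and continue at once, with equal timing for every mouse.
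2. Because temperature and gravity affect transport, hold the body level at 37°C.
3. Insert radioactive alignment markers under the skin, then slowly deliver about 150 nL of technetium-99m sulfur colloid (about 10 µCi) near the bifurcation.
4. Begin a 15-minute gamma recording within about 30 seconds, excluding the stomach.
5. Compute percent cleared = 100 × (1 − remaining counts/initial counts). The curve flattens, so fit its initial slope, usually over five minutes, as judged from controls.
6. Compute retained transport = 100 × knockout slope/control slope, with both measured after death.

Findings differ among laboratories, so test the premises. Euthanized controls should approach their live rate, roughly 8–11% per minute depending on site, and euthanized mice with known immotile cilia should barely clear. Nothing here establishes that intermediate values scale with ciliary function, or that the reasoning extends to distal airways.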